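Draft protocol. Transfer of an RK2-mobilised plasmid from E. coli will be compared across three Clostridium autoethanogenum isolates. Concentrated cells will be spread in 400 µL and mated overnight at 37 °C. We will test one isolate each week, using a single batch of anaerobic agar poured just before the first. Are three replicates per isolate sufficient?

Comments. The surface supporting these matings will be losing water as the work proceeds. Drier surfaces absorb more liquid, which probably helps whatever depends on cells staying pressed together. The last isolate could thus appear the best recipient merely because its plates are oldest, and replication would not remove that bias. Drier matings yield more in the related C. ljungdahlii, but in your organism this remains a suspicion. Settle it before choosing a replicate number:

1. Dry some plates unsealed at 37 °C for two days, keep others fresh, and make both sets anaerobic.
2. Divide one mixture between them at 100 µL and 1 mL, in triplicate, with cells from about 40 mL of each partner per plate.
3. Incubate unbagged, allowing the small volumes to dry fully, and count transconjugants per recipient.
4. Standardise the best treatment, set replication from its scatter, and test all three isolates in every session.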